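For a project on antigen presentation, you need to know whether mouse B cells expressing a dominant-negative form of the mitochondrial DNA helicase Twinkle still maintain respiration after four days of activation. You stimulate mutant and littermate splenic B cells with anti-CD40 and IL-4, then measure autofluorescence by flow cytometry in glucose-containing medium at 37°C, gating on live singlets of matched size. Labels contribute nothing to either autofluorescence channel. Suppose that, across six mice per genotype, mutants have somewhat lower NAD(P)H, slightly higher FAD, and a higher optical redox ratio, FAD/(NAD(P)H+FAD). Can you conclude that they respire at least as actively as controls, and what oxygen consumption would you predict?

Your gating and clean channels make dead cells, size differences and label spillover unlikely explanations, so I would take the optical shift as real. The difficulty is what it measures. Autofluorescence reflects the amounts and redox states of cofactor pools, whereas respiration is a rate of electron flow. Those pools can become more oxidized because the respiratory chain removes electrons faster, or because metabolism supplies them more slowly. Reading the ratio as respiration requires supply and pool sizes to be comparable between genotypes.

Your mutation gives you good reason to doubt that. Dominant-negative Twinkle impairs mitochondrial DNA replication, and four days of activation drives several divisions, which should dilute both the genomes and the respiratory complexes that depend on them. An acute respiratory block would raise NADH and lower the ratio, so your opposite result might seem reassuring. But these cells have had days to adapt, which might raise the ratio instead, though results on this are mixed across labs. With glucose available, they can make ATP glycolytically and regenerate cytosolic NAD+ through lactate production, while reduced TCA cycle activity may supply less mitochondrial NADH. Oxidative stress could also drain NADPH, and altered flavoprotein content could raise the FAD signal. Matching cell size does not equalize any of these, nor does it ensure the same division history or differentiation state.

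Respiration could be preserved if depletion is mild, or if your live gate enriches for the least affected cells. However, survival in glucose does not demonstrate that, and six mice per genotype establish only how reproducible the shift is.

You therefore cannot conclude that the mutants respire at least as actively as controls, and doing so risks getting the direction wrong. I would predict lower oxygen consumption per live cell, with maximal respiration affected more than basal. That prediction rests on my assumption of substantial mitochondrial DNA depletion by day four. Before interpreting antigen presentation, measure basal and uncoupled oxygen consumption in equal numbers of viable cells, subtracting what remains after rotenone and antimycin A.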